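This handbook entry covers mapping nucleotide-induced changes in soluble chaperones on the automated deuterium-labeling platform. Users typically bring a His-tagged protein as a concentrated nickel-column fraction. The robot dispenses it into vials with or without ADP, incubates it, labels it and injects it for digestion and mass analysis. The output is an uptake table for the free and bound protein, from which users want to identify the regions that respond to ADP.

The usual practice is to feed both vials from one eluate and trust imidazole to cancel. This fails if it alters exchange in only one state, however many injections agree. Evidence for such behavior is confined to one transporter, so check your own protein.

1. Divide eluate imidazole and sodium by the cumulative dilution at incubation and at labeling, because the protein experiences both.
2. Dialyze or gel-filter into assay buffer, then confirm ADP binding. This step matters most because it removes the source.
3. To justify skipping removal, run exchanged protein, free and bound, with and without imidazole at carryover levels and matched pH. Testing one state can miss the effect.
4. Calculate bound minus free uptake for each peptide and time. Subtract the imidazole-free difference from the add-back difference to isolate the bias.
5. To distinguish bias from noise, compare it across consecutive times with its standard error, √Σ(s²/n), over four independent conditions with standard deviations s and replicate counts n.
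6. Assign to ADP only what persists without imidazole. Report untested changes as unresolved, with the residual concentration.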